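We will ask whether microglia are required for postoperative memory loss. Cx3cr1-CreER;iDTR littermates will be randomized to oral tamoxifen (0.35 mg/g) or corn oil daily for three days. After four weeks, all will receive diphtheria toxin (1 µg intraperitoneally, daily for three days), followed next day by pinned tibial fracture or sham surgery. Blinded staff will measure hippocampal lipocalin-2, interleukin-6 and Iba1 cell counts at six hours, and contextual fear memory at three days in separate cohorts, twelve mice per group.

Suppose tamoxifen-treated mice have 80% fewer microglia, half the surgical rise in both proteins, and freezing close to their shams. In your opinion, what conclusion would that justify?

Let's draw which cells carry the toxin receptor on the day of surgery. Tamoxifen switches it on in Cx3cr1-expressing cells, including monocytes, so we might worry about blunting the response to the fracture itself. The method relies on blood cells being replaced from unrecombined precursors while microglia persist. Monocytes last days, and our mice spend four uninjured weeks waiting, so that condition holds. The wait also clears most of the tamoxifen, making a direct anti-inflammatory effect of this size unlikely.

Some long-lived macrophages will stay sensitive, including those in joints, nerves and the brain's borders. Could losing the peripheral ones halve the hippocampal response? They would have to supply a large share of the early signal from a broken, pinned bone, where neutrophils, recruited monocytes and damaged stromal cells all remain available. That seems unlikely, and plasma interleukin-6 at six hours would check it. Border macrophages are harder to separate from microglia, so we should acknowledge them in our wording.

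Then we have the ablation itself, since killing microglia just before surgery can cause inflammation and affect learning. Our depleted shams go through that too, which is why we compare the surgical effect within each arm. We would be misled if those shams barely froze, leaving no memory to lose, or already had very high protein levels. Both would be visible in the data we're collecting.

So, with shams that learn adequately and a surgical deficit that is clearly smaller than in the oil arm, we can conclude that microglia, possibly together with border macrophages, are needed for most of the memory deficit at three days in this model, and contribute to the early rises in lipocalin-2 and interleukin-6. We haven't shown that microglia make either protein, or that either protein causes the memory loss.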